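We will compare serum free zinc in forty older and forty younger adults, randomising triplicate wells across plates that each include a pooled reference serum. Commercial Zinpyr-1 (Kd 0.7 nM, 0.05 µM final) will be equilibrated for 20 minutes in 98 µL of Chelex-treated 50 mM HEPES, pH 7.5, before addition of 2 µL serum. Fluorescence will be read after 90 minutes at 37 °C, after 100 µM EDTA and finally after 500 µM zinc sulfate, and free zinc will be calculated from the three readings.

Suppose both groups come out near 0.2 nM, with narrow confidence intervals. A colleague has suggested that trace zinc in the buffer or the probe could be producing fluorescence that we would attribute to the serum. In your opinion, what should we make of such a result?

Your colleague's mechanism is real, and the numbers initially look worrying. At 0.2 nM free zinc, a probe with a Kd of 0.7 nM is about 22% occupied, which corresponds to only about 11 nM bound zinc. Contamination on that scale is possible even after Chelex treatment, and your EDTA and zinc readings would not reveal its source.

However, the serum brings a much larger pool of zinc, along with a buffer for it. At 1:50, each well holds roughly 250 nM serum zinc, most of it exchangeable, and about 12 µM albumin with its zinc sites largely empty. Any zinc that the probe picks up in the first 20 minutes can redistribute across this pool during the 90 minutes at 37 °C. Free zinc then depends mainly on the ratio of exchangeable zinc to vacant albumin sites.

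An extra 10 nM would therefore raise the result by roughly 5%. Even a probe supplied with one zinc on every molecule would add only about a quarter. To dominate the reading and conceal a substantial age difference, contamination would need to approach 100–200 nM, which is unlikely in properly treated buffer. A serum-free blank could look quite bright without contradicting this, because there the probe has no competitor for stray zinc. For that reason, you should not subtract such a blank from the serum readings.

The probe itself also withdraws zinc, but 11 nM is only about 5% of the exchangeable pool, so it should not flatten differences between people.

I would take the result at face value: the two groups have similar serum free zinc, with any difference limited to what the confidence interval for that difference allows. The absolute figure of 0.2 nM depends on the assumed Kd and assay conditions, but these are shared by both groups. Measuring total zinc in the probe and buffer mixture would answer your colleague directly, and I would expect it to be a small fraction of the serum's contribution.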